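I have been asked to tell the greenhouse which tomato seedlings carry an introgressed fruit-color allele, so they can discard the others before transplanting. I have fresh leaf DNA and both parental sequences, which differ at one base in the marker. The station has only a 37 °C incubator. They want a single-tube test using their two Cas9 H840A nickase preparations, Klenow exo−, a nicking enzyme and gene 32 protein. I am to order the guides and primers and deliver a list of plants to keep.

A blank tube will get a plant thrown away, so I need carriers to amplify reliably.

My instinct is to match each primer to its exposed flap and check the overall Tm. But Klenow apparently cannot push the opposite Cas9 off the DNA. Its first product stops before the other flap sequence, leaving the returning primer only its 3′ overhang to bind with. Counting the flap segment credits about 16 bases that have no partner, which could flatter the Tm by tens of degrees. Gene 32 protein loosens the duplex further. I could get only linear copying and discard good seedlings.

First, I will pick guides on opposite strands, 100–250 bp apart, with PAMs pointing outward. The wanted allele must supply a required PAM base or match the guide immediately beside the PAM, since positions two to five bases away discriminate poorly.

Each primer gets a 5′ tail with the nicking site, then about 16 bases complementary to the flap, from protospacer position 16 to the PAM-distal position 1. A Tm of 40–56 °C is fine there.

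Next comes the decisive part. I will keep complementing that strand into the flanking duplex until those extra bases, entered alone in a nearest-neighbor calculator, exceed 50 °C. I expect to need 15–25. Then I will sketch both first-round strands, ending each at the opposite protospacer's inner edge, and confirm that the other primer still clears the threshold.

I will preincubate DNA with loaded Cas9 for 15 minutes and amplify for 90, using 50 nM of each primer. Because this is genomic DNA, gene 32 protein goes up from 2 to 8 µM. Capture and reporter peptide nucleic acid probes against the amplicon's middle will keep primer dimers from counting as carriers. Two gel bands about 20 bp apart would be acceptable.

The threshold is only empirical, so both parents and a no-Cas9 control must read correctly before I list any plants.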